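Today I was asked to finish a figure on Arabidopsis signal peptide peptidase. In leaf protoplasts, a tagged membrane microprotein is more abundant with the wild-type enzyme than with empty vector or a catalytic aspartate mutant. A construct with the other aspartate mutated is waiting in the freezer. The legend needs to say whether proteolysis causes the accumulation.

That freezer construct won't settle it. Both aspartates might help grip and shelter the intact microprotein, so losing either could mimic a need for cleavage. I need an inactive enzyme with those residues untouched. I'll try PAL-motif substitutions, keep one that expresses and localizes normally but cannot cut a known substrate, and measure abundance and co-immunoprecipitation for every construct. Accumulation with that mutant would mean cleavage is dispensable. Binding without accumulation in all inactive mutants would favor proteolysis. If they all lose both, my legend must leave the mechanism open.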